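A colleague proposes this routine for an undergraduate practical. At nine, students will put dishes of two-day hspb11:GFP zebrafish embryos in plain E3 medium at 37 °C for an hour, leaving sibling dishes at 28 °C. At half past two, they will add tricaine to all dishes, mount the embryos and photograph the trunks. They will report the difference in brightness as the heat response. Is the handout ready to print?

The tricaine goes in at half past two, four and a half hours after heating ends. That timing matters because routine tricaine present during the warm hour abolishes induction of this reporter and produces a false negative. Here the embryos are heated awake, and their GFP has accumulated before they meet the drug. Both groups are also immobilized in the same way, so the comparison is fair. Students should see clearly brighter trunks in the heated dishes, and no additional anesthetic controls are needed. Print the handout as written.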